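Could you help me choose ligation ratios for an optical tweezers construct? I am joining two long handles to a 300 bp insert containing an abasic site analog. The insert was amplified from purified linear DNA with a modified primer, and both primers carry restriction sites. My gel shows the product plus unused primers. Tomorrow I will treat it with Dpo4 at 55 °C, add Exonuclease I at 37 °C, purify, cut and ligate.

Those unused primers will reach 37 °C alongside active Dpo4 and dNTPs. They may become double-stranded dimers before Exonuclease I can destroy them, and dimers bearing your restriction sites could replace the insert between the handles.

Clean the fill-in on a column immediately to remove enzyme and nucleotides, add 1X ThermoPol buffer, and only then digest. Going straight to digestion requires undetectable primers. Support for this precaution comes from one laboratory, so inspect your repurified insert by PAGE for shorter species. Once it is clean, start with equimolar insert and handles.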